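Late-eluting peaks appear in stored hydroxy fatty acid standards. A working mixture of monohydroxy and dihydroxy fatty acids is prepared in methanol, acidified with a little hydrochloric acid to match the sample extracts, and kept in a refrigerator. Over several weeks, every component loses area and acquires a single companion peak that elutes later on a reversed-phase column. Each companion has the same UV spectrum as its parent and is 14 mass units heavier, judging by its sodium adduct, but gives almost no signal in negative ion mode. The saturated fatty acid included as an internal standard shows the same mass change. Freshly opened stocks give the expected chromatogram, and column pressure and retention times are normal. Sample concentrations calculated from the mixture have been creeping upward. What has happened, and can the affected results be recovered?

The acidified methanol has converted the acids to methyl esters, which are 14 units heavier, elute later and barely ionize in negative mode. The depleted calibrants inflate your results, but recovery is often possible.

1. Prepare fresh standards without acid, store aliquots at −80 °C, and reassay retained samples. Check these for esters too, since they were also acidified.
2. If you recorded UV data, correct each calibration using the parent's share of the combined parent and ester area.
3. Otherwise, estimate the drift from independent quality controls and flag those results as approximate. Today's loss cannot be applied to earlier runs, and the internal standard is unreliable because it also reacted.

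Irreplaceable esterified extracts can be rescued by mild alkaline hydrolysis, although this also releases any lipid-bound fatty acids.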